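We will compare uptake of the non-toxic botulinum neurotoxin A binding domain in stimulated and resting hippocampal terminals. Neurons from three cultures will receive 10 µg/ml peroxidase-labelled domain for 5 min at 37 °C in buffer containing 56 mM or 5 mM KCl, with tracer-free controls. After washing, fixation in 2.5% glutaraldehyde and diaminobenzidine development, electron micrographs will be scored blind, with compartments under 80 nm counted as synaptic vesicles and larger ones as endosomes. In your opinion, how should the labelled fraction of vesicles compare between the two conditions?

Let's begin with how the domain gets in. It binds gangliosides and the luminal part of SV2, which is exposed when vesicles fuse. At 56 mM KCl we drive extensive fusion and retrieval, while at 5 mM we get only spontaneous cycling.

Our denominators may differ, though, because five minutes of depolarization can deplete vesicles and shift membrane into endosomes. If we lost a third of the vesicles, all unlabelled, the labelled fraction would rise 1.5-fold without extra uptake. But the vesicles lost are those that cycle, and their replacements form in tracer. Recycling also continues during stimulation and washing. Depletion could therefore alter the size of the effect, but is unlikely to create or reverse it. Counting vesicles per terminal area and labelled endosomes will show how much redistribution occurred.

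We might also wonder whether stimulation simply traps more fluid. At roughly 100 nM conjugate, only about one vesicle in a thousand would capture a molecule that way, so labelling should mainly reflect binding.

We should see a clearly higher labelled fraction in stimulated terminals, plausibly severalfold as a rough estimate. Resting terminals should show low but real labelling, tracer-free controls essentially none, and many vesicles will remain unlabelled even after stimulation.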